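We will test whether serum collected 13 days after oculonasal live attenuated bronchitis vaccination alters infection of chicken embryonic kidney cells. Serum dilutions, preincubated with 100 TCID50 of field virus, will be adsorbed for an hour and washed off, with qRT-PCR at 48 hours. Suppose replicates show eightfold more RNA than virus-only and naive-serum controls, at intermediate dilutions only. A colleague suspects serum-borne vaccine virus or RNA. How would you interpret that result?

Let's start with what immune serum could bring that naive serum doesn't. Vaccine RNA is a fair candidate, since the PCR may detect both strains. But to give an eightfold signal, it would have to contribute seven times the RNA produced by 48 hours of field virus replication, after dilution and washing. Attenuated bronchitis virus grows mainly in the respiratory mucosa, and we expect little or none in serum at day 13. Carried-over RNA should also peak in the most concentrated serum, whereas our peak is in the middle.

Live vaccine virus could amplify, and we could imagine it escaping neutralisation only on dilution. However, we would need enough infectious virus in diluted, antibody-containing serum to greatly outproduce our deliberate inoculum. That is unlikely, and wells given serum without field virus would check it cheaply.

Next we ask whether the controls are at a comparable stage. If they had peaked and lost their cells by 48 hours, a partly neutralised, delayed infection might retain more RNA. Reaching eightfold would require extensive destruction of the control monolayers, which we would see. With a small inoculum of field virus and fairly persistent RNA, that is not our leading explanation. General serum effects on the cells should largely cancel against naive serum at matching dilutions.

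So we read this as enhancement of infection by the immune serum, most likely through antibody at subneutralising concentrations. Concentrated antibody blocks or offsets the effect, intermediate amounts favour infection, and further dilution loses it. Our colleague's explanation fits poorly in both size and shape. We haven't established an Fc receptor mechanism, more infectious progeny or worse disease in birds. Titrating the supernatants and testing whether the activity follows the immunoglobulin fraction would be the useful next steps.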